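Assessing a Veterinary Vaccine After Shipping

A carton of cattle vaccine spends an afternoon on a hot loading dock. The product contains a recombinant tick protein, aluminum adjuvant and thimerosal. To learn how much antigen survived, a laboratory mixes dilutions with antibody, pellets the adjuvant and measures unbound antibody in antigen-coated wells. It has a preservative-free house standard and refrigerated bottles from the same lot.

A result calculated from the house standard could pass a damaged shipment. Thimerosal enters the wells with the supernatant and can reduce maximum signal and alter slope, and less signal implies more antigen.

Assay the refrigerated bottles alongside, diluted identically. Fit their four-parameter logistic curve and impose its plateaus and slope on the shipped sample. Using the midpoint concentrations, percent remaining equals 100 × refrigerated EC50/shipped EC50. The approach needs verification for this antigen, so confirm that the shapes agree and known dilutions recover at 80–120%.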